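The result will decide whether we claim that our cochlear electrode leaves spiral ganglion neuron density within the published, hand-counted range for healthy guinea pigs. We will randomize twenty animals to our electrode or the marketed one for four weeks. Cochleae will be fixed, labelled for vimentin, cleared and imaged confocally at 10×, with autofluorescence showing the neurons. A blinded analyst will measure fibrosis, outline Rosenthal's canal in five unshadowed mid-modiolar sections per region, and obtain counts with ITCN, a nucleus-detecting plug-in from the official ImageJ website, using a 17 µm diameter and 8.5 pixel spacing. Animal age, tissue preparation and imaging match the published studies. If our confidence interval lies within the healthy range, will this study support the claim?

The claim rests on an absolute density being compared with a range obtained by hand counting. Matching age, preparation and imaging largely removes differences in shrinkage and optical section thickness, so those are unlikely to move the result much. Shadowing could hide neurons, but choosing unshadowed sections within every region, under blinding, limits that problem. Five sections from one cochlea are correlated, yet this is harmless when the interval is calculated across animals.

The counting method remains unmatched. ITCN finds blobs of a specified size and separation, and does not recognize neurons as such. In autofluorescence at 10×, it can miss dim cells, merge touching ones, or count glia and bright background. A 17 µm diameter is plausible for a neuronal cell body, but neither that nor the plug-in's official source establishes agreement with a human counter. The detection threshold matters too, as does the physical distance that 8.5 pixels represents.

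Even fairly good agreement could be insufficient. If the true density were 10% below the healthy lower limit and the software overcounted by 15%, the estimate would be 0.90 times 1.15, or about 3.5% above that limit. Undercounting could likewise make healthy ears appear damaged. The error may also change with injury, since thinning neurons are easier to separate and leave more background for false detections, both of which would mask loss. More animals would only narrow the interval around the biased value. Randomization and blinding protect the comparison between electrodes, but the published range does not share the software's error, and the marketed electrode is not a healthy control.

As designed, the study would therefore not securely support the claim, even with an interval inside the range. That gap is clear, although the direction and size of any bias are unknown. Have a blinded observer hand-count a subset by the published rules, spanning both groups, all regions and the full spread of densities. Make the claim if the interval still fits after calibration, with its uncertainty included.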